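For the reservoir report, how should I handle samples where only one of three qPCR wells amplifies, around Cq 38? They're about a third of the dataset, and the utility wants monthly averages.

I'd report them as "detected in 1 of 3 wells, below the quantification limit" and keep them in the averages. That pattern is expected at around one copy per reaction or less, and dropping them would bias the means upward.

1. Check that they're credible. Look for proper curves, the right melt peak if applicable, and clean blanks. If blanks amplify similarly often, you can't distinguish these samples from background. Rerun a few with an inhibition control.

2. Convert each well to copies, count negative wells as zero, average all three, and convert to copies per liter. Never average Cq values or enter 40 for negatives. These estimates are rough individually but useful when pooled.

3. Calculate monthly arithmetic means, then recalculate with all samples below the quantification limit set first to zero and then to that limit. Report the range, which shows whether they affect the conclusion.

4. Give the sample count, the numbers quantified, trace and not detected, and both detection and quantification limits per liter.

If the utility needs geometric means or formal trends, use a censored regression across the whole dataset. If it prescribes a rule such as half the limit, follow it and say so. For months with mostly trace results, lead with detection frequency, and consider concentrating more water next season.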